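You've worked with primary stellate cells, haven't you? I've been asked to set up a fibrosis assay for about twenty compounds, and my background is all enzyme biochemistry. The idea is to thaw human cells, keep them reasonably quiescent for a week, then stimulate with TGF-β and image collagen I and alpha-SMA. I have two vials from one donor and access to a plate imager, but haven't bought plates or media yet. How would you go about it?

I haven't worked at a bench, but I'd use ordinary imaging plates and shorten your resting week to two or three days. Stellate cells activate on stiff plastic without any TGF-β, and purchased cells are often partly activated already, so waiting tends to shrink your assay window.

1. Expand one vial in the supplier's medium for one or two passages and freeze single-use aliquots. Keep the second in reserve, and run every assay at the same passage.
2. Buy black, clear-bottom, tissue-culture-treated 96-well plates. Avoid collagen I coating, which can add staining background.
3. Seed about 5,000 cells per well, filling the edge wells with PBS. The next day, switch to DMEM with 0.5% serum for 24 hours.
4. Add compounds, keeping DMSO at 0.1%, then TGF-β1 an hour later at 2 to 5 ng/mL. Include 100 to 200 µM ascorbate 2-phosphate in all wells, since collagen's prolyl hydroxylases need ascorbate.
5. After 72 hours, fix in 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton X-100 and block with 3% BSA. Stain with primary antibodies from different species, then fluorescent secondaries and Hoechst.
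6. Measure integrated intensity per cell and report nuclear counts too, because toxicity can look like inhibition.

Run a pilot first, with two densities and a TGF-β titration. Every plate needs unstimulated, TGF-β-only and TGF-β plus 10 µM SB-431542 (a receptor inhibitor) controls. Once these separate cleanly, test six concentrations in triplicate across three thaws, and confirm hits in a second donor.

If baseline alpha-SMA is high, rely on collagen, or on a procollagen I ELISA of saved supernatants. If the quiescent week is essential, use soft hydrogel plates of about 1 kPa, though they cost more and are harder to image. LX-2 cells are useful for practicing the staining without spending primaries.

Reconstitute the TGF-β as directed, usually in dilute acid with BSA, and aliquot it, as it readily sticks to tubes.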